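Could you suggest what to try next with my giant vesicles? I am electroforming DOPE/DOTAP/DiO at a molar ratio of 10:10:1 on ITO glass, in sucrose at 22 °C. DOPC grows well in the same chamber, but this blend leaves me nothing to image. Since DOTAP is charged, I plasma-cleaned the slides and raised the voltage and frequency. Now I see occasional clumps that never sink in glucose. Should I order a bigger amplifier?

Cool the chamber to 3 ± 1 °C and keep it there for three hours of swelling. Your DiO, at about 5 mol%, promotes connections between bilayers from around room temperature upward. These probably stop the layers separating even though the chains are fluid, so more voltage alone will not help. In the cold, the whole blend should be lamellar. Keep the plasma treatment, and tune the amplitude upward from your DOPC setting only in chilled runs. The temperature is an empirical choice, so confirm it by counting settled vesicles against an otherwise identical uncooled run.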